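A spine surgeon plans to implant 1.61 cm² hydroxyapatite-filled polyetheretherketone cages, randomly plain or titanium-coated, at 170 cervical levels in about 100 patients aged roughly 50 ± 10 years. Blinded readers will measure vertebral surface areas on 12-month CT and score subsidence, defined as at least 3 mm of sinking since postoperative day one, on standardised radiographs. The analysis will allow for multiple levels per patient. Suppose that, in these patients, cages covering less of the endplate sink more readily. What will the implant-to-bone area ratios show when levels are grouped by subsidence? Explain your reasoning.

Every cage has the same 1.61 cm² footprint, so the ratio varies only with the size of the vertebral surface. For illustration, a cage covers about 54% of a 3 cm² endplate but only 40% of a 4 cm² one. On a larger endplate it tends to rest on weaker central bone, farther from the strong rim. If such cages sink more readily, large endplates will be overrepresented among levels that subside.

Age might contribute, since older vertebrae can be both broader and weaker. To create the pattern by itself, however, it would have to be strongly related to both area and sinking. In patients mostly aged 40–60, age-related widening is small beside size differences due to sex, build and spinal level, and any effect would slightly reinforce the expected difference. Coating is randomised, so it should not track coverage.

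Levels that sink by at least 3 mm will therefore show a lower mean implant-to-bone area ratio, reflecting larger vertebral surfaces, than levels that do not, although individual values will overlap.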